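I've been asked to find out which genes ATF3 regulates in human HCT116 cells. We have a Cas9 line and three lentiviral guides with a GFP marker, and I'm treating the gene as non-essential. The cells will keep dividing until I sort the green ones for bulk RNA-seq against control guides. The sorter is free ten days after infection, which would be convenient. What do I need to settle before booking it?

The date matters most. In mouse Hoxb8-FL pools, a Gata3 knockout can show a clear signature on days 3–5 and lose it from day 7. Labs don't all get the same result, and I can't assume that ATF3 in human cells behaves alike, but a nearly empty list on day 10 wouldn't tell me that it has few targets.

So I'll sort on day 4 and carry the remaining culture to day 10. Each date needs its own safe-locus controls, RNA-seq and deep sequencing of the cut sites to count frameshifts.

Is going early sure to work? No. It is the best first try. Half or fewer of the alleles may be frameshifted, which dilutes the changes, and leftover protein could hide the response. If both dates look flat, I'll check protein loss first. If edited cells still hold plenty on day 4, I'll collect as soon as it is depleted.

I'm booking day 4 as the main harvest, and I'll adopt day 10 only if its response proves just as strong.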